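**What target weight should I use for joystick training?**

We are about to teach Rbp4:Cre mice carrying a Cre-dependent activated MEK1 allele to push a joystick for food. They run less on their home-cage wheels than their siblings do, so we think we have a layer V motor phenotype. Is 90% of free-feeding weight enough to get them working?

Don't diet them to any target. That Cre is active in liver as well, so your mutants probably have enlarged livers, and restriction that mild can cause illness and death. Take chow away for 2-4 hours, run one 5-minute session, and return it, treating siblings identically. This schedule comes from pellet reaching, so start with two hours and verify that controls learn the joystick. Watch condition daily, and halt fasting and involve your vet if it declines. The reduced running might also be systemic. Assigning it to layer V requires brain-restricted expression.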